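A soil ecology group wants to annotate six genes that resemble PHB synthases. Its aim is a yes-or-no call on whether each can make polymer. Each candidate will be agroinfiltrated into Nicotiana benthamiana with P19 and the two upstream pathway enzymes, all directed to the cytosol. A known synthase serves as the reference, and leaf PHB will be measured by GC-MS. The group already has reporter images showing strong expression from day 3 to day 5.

A quick harvest during that bright period could label all six genes inactive, even if every one works. The reason follows from what each signal measures.

Fluorescence reflects protein present now. Polymer reflects everything made so far. If r(t) is the net production rate, the PHB present at harvest time T is P(T) = ∫ r(t) dt, taken from 0 to T. P keeps rising as long as r is positive, even while expression falls. A gene can be scored only when P exceeds the background and the quantification limit. In the cytosol, r is small, so P may still be undetectable on day 5. Waiting lengthens the interval, and a second infiltration is intended to sustain r. This leads to the following procedure.

1. Match the pathway and P19 strains at an OD600 of 0.5 or 1.0 and mix equally. Infiltrate marked areas on mature leaves of four- to five-week-old plants, with about ten biological replicates per candidate and pathway-free controls.
2. On day 5, infiltrate all those areas again with the same mixtures, freshly grown.
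3. Wait until day 13, score damage, and freeze weighed samples of about 100 mg.
4. Grind, then wash once with methanol and twice with ethanol, for one hour each at 55°C.
5. Heat at 100°C for four hours in 0.5 mL chloroform, 1.7 mL ethanol and 0.2 mL hydrochloric acid, with methyl 3-hydroxyvalerate as internal standard.
6. Add 4 mL of 0.9 M sodium chloride and silylate an aliquot of the bottom layer. Convert the m/z 189 to 203 ratio into PHB using pure polymer standards.

Interpret negatives only if the known synthase exceeds both the controls and the quantification limit. Because P records past activity, an empty day 13 immunoblot does not rule a gene out, and low yield may reflect an unstable enzyme.

The derivation does not identify the best harvest day or show that the second dose is essential. Both remain uncertain, so retain the full schedule unless you test them separately.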